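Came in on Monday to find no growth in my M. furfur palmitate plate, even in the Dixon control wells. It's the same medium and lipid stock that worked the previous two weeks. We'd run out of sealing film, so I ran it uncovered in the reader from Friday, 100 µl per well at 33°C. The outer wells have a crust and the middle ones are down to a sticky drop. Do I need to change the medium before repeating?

No, keep the medium. The plate dried out. A 100 µl well will not last a weekend uncovered at 33°C, and the crusts and sticky drops are concentrated medium. That also explains the failed Dixon controls, so this run says nothing about palmitate use and gives you no reason to doubt the stock.

Repeat with a fresh inoculum and the film you used before. If that hasn't arrived, use a sterile lid secured around the edge with Parafilm or tape, after checking that it clears the reader. Fill the outer wells with sterile water and use the inner sixty for samples. Going up to 150 or 200 µl gives you more margin, provided shaking doesn't splash the lid, although it changes the path length and aeration, so the curves won't match your earlier runs exactly. Prewarm the plate and lid, and set the top heater a degree or two warmer if the reader allows, since condensation distorts OD.

If the reader can't take a lid, keep the lidded plate in a box with wet paper towels in a 33°C incubator and read it two or three times a day, mixing first. You will lose some detail but still see which wells grow.

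Start early in the week so you can check the volumes the next morning. Weighing the plate at the start and after a day will reveal evaporation before it is obvious by eye. If the wells stay full and the Dixon controls still haven't grown by their usual time, streak the inoculum on Dixon agar to check viability and restart from frozen stock. Since the plate ran open, also wipe the carrier with a disinfectant approved for the reader before loading the next one.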